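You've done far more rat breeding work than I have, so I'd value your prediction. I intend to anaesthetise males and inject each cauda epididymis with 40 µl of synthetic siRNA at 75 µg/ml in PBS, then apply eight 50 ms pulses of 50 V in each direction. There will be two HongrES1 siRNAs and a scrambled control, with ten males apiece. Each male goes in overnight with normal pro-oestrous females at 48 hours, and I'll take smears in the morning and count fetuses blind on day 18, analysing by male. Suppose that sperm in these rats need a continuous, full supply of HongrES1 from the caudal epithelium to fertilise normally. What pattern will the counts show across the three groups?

I'm picturing what a fetus count reflects: mating, sperm delivery, fertilisation and embryo survival. The smears separate failure to mate from infertility. Injection and electroporation could reduce counts by injuring the duct or heating sperm, but the scrambled group shares that injury, and it would have to leave those males nearly sterile to hide a difference. That seems unlikely with a well-placed injection.

Could the siRNA be gone too early? Free RNA is cleared quickly, but once loaded into the silencing complex it usually works for several days, especially in slowly dividing epithelium. Mating at roughly 48–64 hours should fall within that period, and recovery after ejaculation would not matter.

I also wonder whether patchy knockdown, or protein already on stored sperm, would preserve fertility. Ordinarily that could blunt the effect considerably. Under your supposition, though, sperm need a continuous and full supply, so even a partial fall should impair them without waiting for the stored population to be replaced. If HongrES1 were dispensable, I would expect all three groups to match, while an off-target effect would probably affect only one siRNA group.

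I predict fewer fetuses per mated female with both HongrES1 siRNAs than with scrambled control, through smaller litters and perhaps some sperm-positive females that are not pregnant. Scrambled males should give near-normal litters, roughly 10–14 depending on strain. I expect reduced fertility rather than sterility, with the more effective siRNA giving the lower counts.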